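When does a failed test reveal a missing ability? Fly nerves normally release extra transmitter when their muscle's receptors are partly blocked. Certain mutants cannot do so in low-calcium saline, but can at the body's calcium level. Nobody knows why, but the first test alone exaggerates the defect.

Bacteria offer a second case. Indole shields Pseudomonas from an antibiotic, and some mutants appear to lose that shield at the standard dose while keeping it at a higher or lower one. In each case, one point is mistaken for a whole range.

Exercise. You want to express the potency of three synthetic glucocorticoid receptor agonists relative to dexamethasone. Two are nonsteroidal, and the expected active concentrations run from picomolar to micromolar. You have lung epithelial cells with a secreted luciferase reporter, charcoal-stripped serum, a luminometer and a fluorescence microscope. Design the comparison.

Solution. These candidates differ widely, so any condition fixed for all of them may catch each at a different part of its range. Dose will be titrated anyway, which leaves collection time as the equivalent of calcium or indole. Early collection could make a slow agonist seem weak, while late collection would favour it. This happens with accumulating interferon reporters, through an unknown mechanism, and needs checking for this receptor.

Design the work to show whether the potency ratios change with readout time. Start with complete curves at 8 and 24 hours, wide enough for a hundredfold shift and with both plateaus visible early. For each compound, calculate S = EC50(early)/EC50(late), and compare log S with dexamethasone's across independent experiments. Stain for receptor entry into the nucleus at intervals, using each compound's 8-hour EC80, to compare onset. Where shifts match, give one ratio for the window. Where they differ, add times to see whether the ratio levels off, and quote each value with its hour.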